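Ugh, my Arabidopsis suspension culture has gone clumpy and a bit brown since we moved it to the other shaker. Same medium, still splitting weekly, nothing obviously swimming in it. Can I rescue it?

Probably, yes, if it's only slightly brown. My bet is that the new shaker mixes differently. Even at the same rpm, a smaller orbit lets cells settle, clump and run short of oxygen.

- Match the old speed and orbit, or move back if you can. About 120 rpm on a 25 mm orbit is typical, with 50 ml in a 250 ml flask. Settled cells suggest too little mixing, while lots of broken cells suggest too much.
- Check the temperature in a flask of water on the platform, since motors can run warm. Aim for your usual setting, generally 22 to 25 °C.
- Match the old lighting, as brighter light can also cause browning.

To rescue it now, swirl, let the big clumps settle for about 30 seconds, and collect the fine, pale cells above them. Let those settle, replace the old medium, and seed at roughly twice your usual density, because sparse cultures recover badly. Set up two flasks, ideally one on each shaker.

Expect improvement within two or three passages. Fluorescein diacetate staining will show how much is alive, and a drop on LB agar will check for many contaminants you can't see. If most cells are dead or browning continues, restart from callus or a colleague's culture. Plate some healthy cells on solid medium now as insurance.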